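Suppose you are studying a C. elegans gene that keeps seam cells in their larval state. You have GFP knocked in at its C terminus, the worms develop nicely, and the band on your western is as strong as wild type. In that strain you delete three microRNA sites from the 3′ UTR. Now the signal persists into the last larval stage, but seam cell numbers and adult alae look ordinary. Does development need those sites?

You can't say yet. Your microscope reports how much protein there is, while the cell responds to how much work that protein does. If GFP makes each molecule somewhat less effective, the parent can still develop normally, and your mutant can glow brightly without reaching the activity that delays development. Your western would never reveal that.

So go back to the injection scope and make exactly the same deletion in untagged worms. Crossing won't do it, because the tag and the sites are neighbors. You now have four strains: two parents and two mutants.

Take expression from the tagged pair. Subtract background, then divide mutant fluorescence by parental fluorescence in the same cells at the same stage. Take your developmental conclusion from the untagged pair, counting seam cells and grading alae in all four strains together. If RT-qPCR shows similar mRNA changes but the untagged mutant has worse defects, suspect the tag.

We have too little evidence to say how many fusions behave this way. These four strains tell you whether yours does.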